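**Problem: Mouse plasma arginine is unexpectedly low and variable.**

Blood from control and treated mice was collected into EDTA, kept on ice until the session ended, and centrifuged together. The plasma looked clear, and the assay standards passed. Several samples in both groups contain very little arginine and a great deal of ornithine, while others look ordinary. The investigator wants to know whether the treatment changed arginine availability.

Most people would first rerun the assay or discard the odd values. Neither helps if the blood changed before it was spun. About two hours on ice can leave arginine below 20 µM and ornithine above 150 µM, whereas fasted mice on chow should have roughly 110 and 65 µM. The likely cause is arginase converting arginine to ornithine and urea in the tube. Ice, EDTA, and a clean draw do not ensure protection.

Inspect each result before averaging. Very low arginine and high ornithine with a roughly preserved sum suggest conversion. Also calculate arginine/(ornithine + citrulline). Expect about 0.8 on chow and perhaps 0.5 on a high-fat diet, while held blood can fall below 0.1.

If the answer matters, collect again and spin each tube as soon as it is drawn.

1. Put the centrifuge beside the collection station, and stagger the mice or recruit a second operator.
2. Draw into EDTA and centrifuge immediately.
3. Remove the plasma, quick-freeze it, and store it at −80°C. Record the time from draw to freezing.
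4. Have the laboratory deproteinize promptly on thawing, since plasma also contains arginase.
5. If a wait is unavoidable, first split blood from several mice per group and compare immediate separation with the longest hold. Accept the wait only if its effect is small beside the difference you seek.

Equal waiting times can still bias groups unequally, because liver injury raises plasma arginase. Alanine aminotransferase and arginase activity help flag that risk, although normal results do not prove preservation.

Do not report the existing values as circulating levels without validation against promptly processed samples, and do not apply a fixed correction, because tubes change unevenly. The evidence for this artifact is preliminary, and its frequency, speed, and enzyme source are unsettled. Step 5 will show its size under your conditions.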